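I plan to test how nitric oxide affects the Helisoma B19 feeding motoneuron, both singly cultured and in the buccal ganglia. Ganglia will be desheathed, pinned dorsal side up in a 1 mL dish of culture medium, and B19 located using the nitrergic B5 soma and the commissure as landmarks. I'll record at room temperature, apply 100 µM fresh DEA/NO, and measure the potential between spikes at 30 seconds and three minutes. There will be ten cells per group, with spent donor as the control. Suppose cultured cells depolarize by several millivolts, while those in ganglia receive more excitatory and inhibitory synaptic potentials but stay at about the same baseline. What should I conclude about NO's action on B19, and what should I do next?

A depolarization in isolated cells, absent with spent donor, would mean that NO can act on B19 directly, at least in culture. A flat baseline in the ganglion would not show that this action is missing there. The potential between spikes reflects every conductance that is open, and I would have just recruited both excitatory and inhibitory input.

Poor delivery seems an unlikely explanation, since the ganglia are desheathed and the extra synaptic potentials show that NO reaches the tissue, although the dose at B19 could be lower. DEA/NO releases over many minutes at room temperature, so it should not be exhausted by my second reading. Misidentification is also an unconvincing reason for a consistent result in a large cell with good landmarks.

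Before blaming the synapses, I should ask what else B19 loses when it is isolated. It loses its chemical surroundings, and my landmark B5 makes NO, which needs no synapse to reach it. If ambient NO already saturates the response, a donor would add little in the ganglion while still depolarizing a solitary cell. That is only a possibility, but it can be tested directly. Low-calcium saline would blur it with synaptic masking, because calcium supports both transmission and NO synthesis.

I'll conclude that NO depolarizes cultured B19 and that its action in the ganglion may be occluded. Next I'll preincubate ganglia with an NO synthase inhibitor such as L-NAME, alongside time-matched vehicle controls, and apply the same 100 µM DEA/NO, which bypasses the enzyme. A more negative baseline and a response recovering toward the culture value would support occlusion. Without recovery, I would consider incomplete inhibition before turning to synaptic shunting or changes caused by culture.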